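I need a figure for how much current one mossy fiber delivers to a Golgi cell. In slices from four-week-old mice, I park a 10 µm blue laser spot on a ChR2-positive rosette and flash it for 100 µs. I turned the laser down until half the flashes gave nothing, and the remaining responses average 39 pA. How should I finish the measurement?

Averaging successes at 50% failures is customary, but dim flashes on a terminal can evoke late, jittery, miniature-sized events, only around 40% of the unitary amplitude. For each rosette, step the energy upward from below threshold, taking 80–100 trials per level. Average successes at the lowest energy where their amplitude and the failure rate have both plateaued and timing is tight. Let the small spot provide isolation, confirming that responses vanish within about one spot diameter. Findings differ between labs, so let your own curve show whether 39 pA is too low.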